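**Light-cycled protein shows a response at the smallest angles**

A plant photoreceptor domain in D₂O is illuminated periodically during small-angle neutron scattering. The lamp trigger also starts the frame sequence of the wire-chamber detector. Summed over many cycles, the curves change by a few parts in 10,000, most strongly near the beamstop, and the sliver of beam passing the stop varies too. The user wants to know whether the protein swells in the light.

**Possible cause.** The response may belong to the detector. Wire chambers can show a gain-like ripple tied to the framing, on the order of 7 × 10⁻⁴ per pixel, although you must measure your own. In leaked beam it looks like varying transmission, and it runs along the wires to low Q. Taking away the cycle mean cannot remove it, and neither can a static buffer measurement.

**Check.** Calculate the cosine and sine components, C and S, of bright pixels at the cycle frequency, and map atan2(S,C). A phase that steps regularly from row to row points to the instrument.

**Remedy.** Adjust the beamstop to minimize leakage, and stop using the sliver for frame normalization. Then record both protein and plain buffer with the same lamp cycle, trigger, frames, geometry and beamstop, to similar precision. Scale the runs alike, remove each one's cycle mean, and subtract the buffer's time-dependent remainder from the protein's at every Q. Provided the detector behaved the same way throughout, this difference is what you should examine for swelling.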